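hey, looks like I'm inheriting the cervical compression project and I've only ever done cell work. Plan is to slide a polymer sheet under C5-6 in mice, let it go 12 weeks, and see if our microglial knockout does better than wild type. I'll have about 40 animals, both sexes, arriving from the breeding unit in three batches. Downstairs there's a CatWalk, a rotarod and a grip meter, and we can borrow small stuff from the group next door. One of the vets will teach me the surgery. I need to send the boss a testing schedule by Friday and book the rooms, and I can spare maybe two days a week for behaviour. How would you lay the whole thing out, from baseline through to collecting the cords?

I'd run three balanced batches, test every three weeks and judge motor capacity by endpoint swim speed (primary) and rotarod, against same-genotype shams. A microglial knockout could alter pain, and sore mice may shorten their strides and widen their stance, so CatWalk alone could rank your genotypes backwards. Borrow von Frey filaments, a tail flick meter and a tank. Start batches one or four weeks apart to stagger testing.

1. Confirm ethical approval covers everything, and practise on cadavers, then a few pilot mice, since consistent sheet placement is the hardest part.
2. Allocate 14 compressed and 6 shams per genotype, ideally littermates aged 10 to 12 weeks. Spread genotype, sex and surgery across batches, and have someone code them. This will detect only large effects, and won't resolve sex differences.
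3. In week minus 3, let them settle and handle them. Train on CatWalk and grip on two days in week minus 2, and record baselines, including sensory tests, in week minus 1.
4. In week 0, operate over two or three days in random order. Shams get the sheet inserted and removed. Agree analgesia and humane endpoints with the vet, check weight, walking and bladders daily for a week, then at least twice weekly. Immediate paralysis suggests surgical injury, so set that exclusion beforehand.
5. Test at weeks 3, 6, 9 and 12, booking two days each time. On day one, collect three to five steady CatWalk runs per mouse and five forelimb grip pulls. On day two, acclimatise for an hour, count withdrawals to ten 0.4 g touches per paw, then average three tail flick latencies. Keep the time of day fixed and clean between animals.
6. Finish week 12 with supervised swimming, which unloads the paws, at 25 to 30°C. Film continuous swims without wall contact. Save rotarod for week 13, since repeated exercise might act as rehabilitation. Train at low speed for 30 minutes daily over five days (book help), then average three trials (3.5 to 35 rpm, 500 second cap, 15 minute rests).
7. Within days of the last test, perfuse with PBS and 4% paraformaldehyde. Mark the compression site before removing the sheet, postfix overnight and cryoprotect in 30% sucrose. Stain for Iba1, NeuN and myelin, and measure cord flattening to check that compression was comparable.

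Analyse with a mixed model, accounting for batch, sex and, for gait, walking speed. Worse gait with greater sensitivity but better swimming and rotarod suggests guarding, which you can check by repeating CatWalk under a non-sedating analgesic. If time gets tight, drop week 9 first. Book desk time too, because checking CatWalk footprints can take longer than recording them.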